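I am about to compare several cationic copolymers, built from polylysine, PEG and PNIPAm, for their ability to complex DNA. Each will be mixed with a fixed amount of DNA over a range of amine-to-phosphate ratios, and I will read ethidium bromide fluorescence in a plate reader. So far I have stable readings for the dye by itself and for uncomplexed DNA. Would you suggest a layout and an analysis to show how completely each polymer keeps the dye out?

Give every polymer, at every concentration, a companion well that lacks only the DNA. Keep its dye, buffer, incubation and heating identical.

These materials can themselves suppress ethidium emission by something like 25%. A complex that reads no higher than plain dye may thus still admit considerable dye, and one shared blank would exaggerate exclusion. That estimate is tentative, so let your own wells supply the value.

1. Read plain dye (B), uncomplexed DNA with dye (D), complexes (S) and companions (P) together.
2. Work out q = 1 − P/B for each companion. A shared blank will do only if q stays at zero within error.
3. Plot 100 × (S − P)/(D − B) against the ratio, and check that it flattens. The reference uses B because it has no polymer.
4. Back up binding with gel retardation, and examine compactness by light scattering.

Label the axis as relative dye accessibility, which is different from percent uncondensed DNA. Treat small differences cautiously, because companions cannot reproduce quenching inside a complex exactly.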